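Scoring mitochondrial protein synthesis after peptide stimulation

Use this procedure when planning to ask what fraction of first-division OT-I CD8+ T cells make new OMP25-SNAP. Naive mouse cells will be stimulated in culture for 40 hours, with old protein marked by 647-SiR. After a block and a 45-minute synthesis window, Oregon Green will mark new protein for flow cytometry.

1. Run samples as soon as the green dye is washed out. Essentially all once-divided cells label, but two hours at 37°C lets autophagy strip the signal from a subset, mimicking absent synthesis.
2. Confirm that staining clearly exceeds tag-negative and freshly blocked controls, because leftover dye also fluoresces.
3. Treat any rewarmed aliquot as a chase, with 20 nM bafilomycin A or vehicle for 30 and 60 minutes. Slower fading with the drug indicates lysosomal removal.
4. Score the synthesizing fraction from the first clean acquisition.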